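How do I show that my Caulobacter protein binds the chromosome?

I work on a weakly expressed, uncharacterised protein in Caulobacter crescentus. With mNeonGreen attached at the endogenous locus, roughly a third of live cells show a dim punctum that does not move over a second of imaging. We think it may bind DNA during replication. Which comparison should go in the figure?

Best answer: Most people would compare against wild type, but that only excludes autofluorescence and noise. An unattached tag can itself yield apparently fixed puncta about as often as you see them. Results vary between labs, so test this in Caulobacter. Remove your protein's coding region, leave mNeonGreen under the same expression signals, and count both strains alike. Only a reproducible surplus over that control supports binding. Check whether the surplus vanishes in non-replicating cells before linking it to replication, and use fork proteins of known copy number to establish how many molecules you can detect.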